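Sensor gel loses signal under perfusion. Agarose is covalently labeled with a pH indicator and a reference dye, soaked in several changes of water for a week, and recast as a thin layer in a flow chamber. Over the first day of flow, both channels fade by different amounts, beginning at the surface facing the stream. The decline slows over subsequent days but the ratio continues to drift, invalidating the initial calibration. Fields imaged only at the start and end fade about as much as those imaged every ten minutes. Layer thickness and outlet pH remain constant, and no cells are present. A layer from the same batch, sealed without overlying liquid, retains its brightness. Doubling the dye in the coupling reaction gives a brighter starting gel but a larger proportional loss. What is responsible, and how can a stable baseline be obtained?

Most likely, unbound dye is washing out. Agarose can retain it after weeks in water, and the dyes leave unequally, so the ratio drifts.

Bleach a spot in unperfused gel, checking both channels. Recovery within ten minutes indicates mobile dye.

1. Dissolve 150 mg dried agarose in 20 mL DMSO to free the dye, precipitate with acetone, and soak overnight in 200 mL acetone. Rinse with water, then acetone, and air-dry.
2. Recast and confirm that bleached spots stay dark, then perfuse with running buffer at working temperature.
3. Wait until both channels and their ratio plateau, then calibrate in the chamber before and after experiments.

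If drift persists, pass effluent through a 3 kDa filter alongside free dye controls. Fluorescence passing through suggests residual dye or linkage hydrolysis, requiring repurification or stabler coupling, respectively. Retained fluorescence indicates shed polymer: reduce dye loading about fivefold, coupling both dyes to the same high gel strength agarose, or crosslink with divinyl sulfone and wash thoroughly. Alternatively, embed micron-sized ratiometric beads in plain agarose.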